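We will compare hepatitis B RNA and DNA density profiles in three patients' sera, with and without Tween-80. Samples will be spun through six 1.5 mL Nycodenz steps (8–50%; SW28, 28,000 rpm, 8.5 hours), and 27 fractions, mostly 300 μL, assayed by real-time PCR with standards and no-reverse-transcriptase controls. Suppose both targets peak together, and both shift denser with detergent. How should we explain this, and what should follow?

Buoyant density reflects particle composition. A lipid envelope makes a hepatitis B virion lighter than its nucleocapsid, so removing the envelope with detergent moves the enclosed DNA to denser fractions. RNA that accompanies the DNA both before and after treatment is behaving as though it has the same packaging. Free RNA or already naked capsids would not be expected to band with virions and then make the same shift.

One possible artefact is amplification of viral DNA in the RNA assay, which would produce matching profiles automatically. To explain the peak, DNA would have to supply most of the apparent RNA signal, and the no-reverse-transcriptase controls would reveal that. A gap of five cycles in the peak fractions would put its contribution at roughly 3%.

Another possibility is coincidental migration of a different carrier, such as RNA-bearing membrane vesicles, particularly if the gradient has not fully equilibrated. Vesicles can overlap virions in density, but their contents would also have to move to the position of viral cores after detergent. With 27 fractions and identically spun samples, that double coincidence is unlikely to account for the main peak, although a minor vesicular contribution could remain.

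Provided the controls are clean, the best explanation is that most of the detected RNA lies in enveloped, virion-like particles, and that Tween-80 releases denser capsids containing RNA or DNA. This does not establish that both occupy the same individual particle, or that the RNA particles are infectious. The next step is to confirm fraction densities by refractometry, locate surface and core antigens, and immunoprecipitate the peaks. Anti-HBs should capture the RNA before detergent, and anti-HBc mainly afterwards. RNase resistance would support encapsidation, and transcript mapping would show whether the RNA is pregenomic, spliced or truncated.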